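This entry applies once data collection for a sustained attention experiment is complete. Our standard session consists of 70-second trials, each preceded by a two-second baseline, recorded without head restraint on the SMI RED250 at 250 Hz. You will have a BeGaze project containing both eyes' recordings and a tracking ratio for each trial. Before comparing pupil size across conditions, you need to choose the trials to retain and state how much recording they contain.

1. Use the tracking ratio only to discard obviously poor trials, and never convert it to seconds. It does not treat samples labeled as blinks as missing, and SMI apparently places no time limit on a blink. Extended dropouts can thus go unpenalized, leaving a trial rated 98% with less than two thirds of one eye's data.

2. Export raw timestamps, diameters and event labels for both eyes. Screen the eye you will analyze, because one can drop out while the other is tracked.

3. Count samples with a positive diameter and no blink label. Divide by 250 for measured seconds, and divide the result by 70 for coverage. This is the essential step, and it must precede interpolation or smoothing, which can conceal gaps.

4. Find the longest blink per trial, and exclude the trial if it exceeds 5,000 ms. Genuine blinks take a few hundred milliseconds, so this tolerates a brief eye rub. Review coverage too, since many smaller gaps can empty a trial.

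5. Require each baseline to have at least 200 valid samples and no blink over 500 ms. A faulty baseline shifts every value corrected against it. Expect the blink and baseline rules together to cost many trials, possibly a third or more.

6. Delete 100 ms on either side of blinks, because a partly covered pupil is measured poorly. Complete other cleaning and recount to obtain usable seconds.

7. Plot coverage against the ratio, and view both eyes' traces with blink labels wherever they diverge. Long or single-eye gaps point to tracking failure. Evidence on the error's usual size is thin, and clean recordings may differ only by normal blinking, so adjust these working thresholds to your blink and coverage distributions.

8. Report exclusions by rule and the median and minimum measured and usable seconds in retained trials, so readers can see how much data supports the result.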